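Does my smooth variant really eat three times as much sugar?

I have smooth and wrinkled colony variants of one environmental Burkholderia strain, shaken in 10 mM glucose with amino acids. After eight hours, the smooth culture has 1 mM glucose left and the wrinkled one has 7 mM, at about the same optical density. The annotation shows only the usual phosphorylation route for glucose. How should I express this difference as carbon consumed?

Reporting 54 versus 18 mmol carbon/L could claim a threefold difference where none exists. Those figures are upper limits. Burkholderia can turn glucose into extracellular gluconate and postpone using it, even when no glucose dehydrogenase is annotated. Similar biomass despite very different glucose loss is a good reason to suspect this.

Assay gluconate in the same supernatants and in sterile medium, and look for 2-ketogluconate as well. Then calculate:

S = glucose + gluconate + 2-ketogluconate, in mM

Carbon consumed = 6 × (starting S − current S), in mmol/L

Suppose the smooth culture held 7 mM gluconate and the wrinkled one held 1 mM, with no 2-ketogluconate. Both would have S = 8 mM and would have consumed 12 mmol carbon/L.

Allow for anything from about a third to nearly all of the glucose appearing as gluconate, depending on the variant. That range is poorly established across species and media, so follow your own replicates into stationary phase, sampling often as glucose runs low. Until then, label your result "glucose disappearance."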